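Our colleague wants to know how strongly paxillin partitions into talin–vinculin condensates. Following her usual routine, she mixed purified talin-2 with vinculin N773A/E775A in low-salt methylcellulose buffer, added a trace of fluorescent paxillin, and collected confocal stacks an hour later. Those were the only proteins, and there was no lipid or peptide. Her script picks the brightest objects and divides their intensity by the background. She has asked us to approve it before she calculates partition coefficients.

A partition coefficient needs a real dense phase, and this mixture is unlikely to provide one. Her script will still find bright objects, even if they are dust or aggregates.

The trouble lies in the vinculin. Its head grips its tail at two sites, and N773A/E775A leaves one of them working. With nothing present to open talin-2, that is enough to prevent condensation. Switching to the D1 fragment would also fail, although D1 binds talin.

She should remake the scaffold with full-length vinculin N773A/E775A/K944Q/R945Q/K1061Q, which has both sites disrupted. Before adding paxillin, she should label some vinculin and confirm that the two proteins form spheres that merge and recover from bleaching. She can then outline droplets in the vinculin channel and divide the paxillin intensity inside by that outside, subtracting a blank from each. Samples should be equally old, because the droplets mature.

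Whether paxillin itself shifts condensation needs a separate check, by comparing droplet volume with and without it. Her coefficients will describe this buffer and may not carry over to cells.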